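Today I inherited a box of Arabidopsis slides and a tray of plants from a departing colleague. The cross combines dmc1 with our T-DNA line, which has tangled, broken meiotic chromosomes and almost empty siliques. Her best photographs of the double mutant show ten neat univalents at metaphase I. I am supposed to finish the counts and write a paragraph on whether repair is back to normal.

Ten neat univalents cannot settle this for me. Broken pieces may stay attached to their sister chromatid, probably through cohesion, and come loose only when sisters separate. I need anaphase II to early telophase II, so I will find about 50 such cells per genotype across several plants and count fragments in wild type, both singles and the double. I will also compare seeds per silique with dmc1 alone. If late fragmentation and seed set still resemble our T-DNA line, my paragraph will say that repair remains defective.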